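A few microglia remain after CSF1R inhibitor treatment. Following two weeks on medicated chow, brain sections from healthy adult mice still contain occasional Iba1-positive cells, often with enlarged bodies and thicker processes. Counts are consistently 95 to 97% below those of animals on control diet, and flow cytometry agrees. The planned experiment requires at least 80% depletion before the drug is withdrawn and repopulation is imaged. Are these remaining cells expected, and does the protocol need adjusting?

Yes, they are expected, and your protocol needs no adjustment. Depletion of 95 to 97%, confirmed by two methods, comfortably exceeds your requirement. Survivors commonly have enlarged bodies and thicker processes, and they are the main source of repopulation.

1. Withdraw the drug as planned, moving the mice to clean cages so that they cannot eat leftover medicated crumbs.
2. Record a day 0 baseline, so that the survivors' appearance is not mistaken for an effect of withdrawal.
3. Image around days 3, 5, 7, 14 and 21. Numbers usually rebound within about a week and may overshoot, while ramified morphology takes two to three weeks or more to return.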